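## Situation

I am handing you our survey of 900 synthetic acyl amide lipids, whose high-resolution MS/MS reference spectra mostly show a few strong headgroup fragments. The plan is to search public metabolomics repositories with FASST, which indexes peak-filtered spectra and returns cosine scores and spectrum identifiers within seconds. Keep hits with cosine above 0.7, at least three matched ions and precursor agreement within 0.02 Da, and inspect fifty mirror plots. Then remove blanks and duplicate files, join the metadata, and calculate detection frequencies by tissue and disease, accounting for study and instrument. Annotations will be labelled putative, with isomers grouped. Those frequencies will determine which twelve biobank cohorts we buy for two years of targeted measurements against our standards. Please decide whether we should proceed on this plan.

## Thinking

Let's see what has to be true for these frequencies to pick the right cohorts. Isomers could mislead us, but you group them, and the standards can address identity later. Blanks, duplicates and study effects are handled too. What remains unmeasured is whether a high FASST score means that the spectrum actually recorded resembles our standard.

Suppose it doesn't. The score is calculated on a peak-filtered version, and our references contain only a few strong headgroup ions. A crowded spectrum from an unrelated lipid, or from several co-isolated compounds, could contain those common ions among many others. If filtering discards enough of the others, it removes the evidence against the match and the cosine rises. Three matched ions offer little protection when all three come from one headgroup. The precursor window helps, but repositories offer an enormous number of chances to fall within 0.02 Da.

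Against that, filtering usually removes weaker peaks, and cosine is dominated by strong ones, so clean hits should survive. The trouble would be concentrated in crowded spectra, where many discarded peaks add up. Those are probably commoner in complex samples such as faeces, so the error could look like tissue biology and survive adjustment for study and instrument.

Would fifty mirror plots catch it? If they show filtered peaks, they will simply repeat the flattering comparison. Even unfiltered, fifty cannot establish error rates across 900 compounds and many tissues, or tell us which remaining hits to discard.

I can't say how large the inflation is, but I think it is a substantial risk to the ranking. We already get spectrum identifiers, so resolving it costs some scripting and computing time, against two years of measurements.

My decision is to proceed with FASST as the candidate finder, then retrieve the original unfiltered spectrum for every hit and rescore it against our reference at your thresholds. Draw the mirror plots and frequencies from the survivors, and buy the twelve cohorts on that ranking.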